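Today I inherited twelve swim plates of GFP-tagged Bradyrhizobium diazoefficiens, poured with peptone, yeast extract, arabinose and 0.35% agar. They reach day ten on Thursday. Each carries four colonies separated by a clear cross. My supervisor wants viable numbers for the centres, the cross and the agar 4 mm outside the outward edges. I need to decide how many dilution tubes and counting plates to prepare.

My first instinct is to call the edge 10⁷ to 10⁸ cells/ml, as in faintly turbid broth, and let that decay exponentially to about 10⁵ at my outer position. That could leave me 100-fold low, with uncountable drops. The agar's own haze may hide a dense population, and some cells apparently swim ahead without growing to full density. How much each effect contributes is unknown.

I will therefore prepare for about 10⁷ CFU/ml at 4 mm and 10⁸ in the cross, with the centres highest. These are only rough guides from one strain, although my conditions match.

One plate will be a pilot, with a transect long enough to reach the detection limit, because the 4 mm point alone cannot tell me where the cells end. I will sample from the farthest point toward the edge and then the centre, changing tips each time, and take the cross separately. For a blank I need an uninoculated plate, as a clear corner might be full of bacteria.

Each 100 µl of agar goes into 900 µl of sterile diluent, followed by 30 seconds of vortexing, 10 minutes of shaking and another vortex. I will spot 20 µl in triplicate at total dilutions of 10⁻² to 10⁻⁶ for clear samples, and down to 10⁻⁸ for turbid ones. Counting takes about five days, so Thursday's plates all get the full range, and only later batches get a narrower one.

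CFU/ml is the mean colony count divided by the product of 0.02 ml and the total dilution, with the initial tenfold step included. Twenty colonies at 10⁻⁴ would mean 10⁷.

If the counts look suspiciously high, I will search the clear agar for GFP cells before blaming my pipetting. I also won't describe the cross as dead without live/dead staining and an outgrowth test in fresh medium, since its cells may simply have stopped growing and swimming.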